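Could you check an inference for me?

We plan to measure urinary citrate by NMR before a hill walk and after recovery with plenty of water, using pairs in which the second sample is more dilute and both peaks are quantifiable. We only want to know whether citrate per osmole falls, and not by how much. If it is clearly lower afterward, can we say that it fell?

Yes, though the reason takes a moment. You are correcting by a quantity that changes, which can invent effects when the signal doesn't change in proportion. On exon arrays, for instance, subtracting an exaggerated rise in a gene makes its exons look skipped.

In urine, the danger is a component that doesn't dilute, such as background under a peak. Dividing it by a smaller osmolality inflates the later result. That may well happen in your samples, but it pushes upward, and you are asking about a fall. It could hide or shrink a decrease, and cannot produce one.

Go ahead and divide citrate in µmol/L by osmolality in mOsm/kg, take logarithms, and run your paired comparison. A clear decrease supports the statement that citrate per osmole fell.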